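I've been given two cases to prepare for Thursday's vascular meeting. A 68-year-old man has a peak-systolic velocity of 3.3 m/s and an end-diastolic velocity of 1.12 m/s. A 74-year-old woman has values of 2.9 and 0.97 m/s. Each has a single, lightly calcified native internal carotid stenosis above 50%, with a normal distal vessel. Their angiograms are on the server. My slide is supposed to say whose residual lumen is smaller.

I'm tempted to pick the man, but first I need to know how far each narrowing extends. Beyond roughly 7 mm, extra length goes with extra speed at a fixed area, whatever my intuition about friction says.

I'll find the diastolic projection that shows each lesion longest and measure it end to end. Suppose his is 24 mm and hers is 10 mm. Using area = 0.31 × length/(peak-systolic velocity − 2.02), I would get about 5.8 mm² for him and 3.5 mm² for her. That would reverse my answer.

With the real lengths, I'll also calculate 0.12 × length/(end-diastolic velocity − 0.63) and remeasure if it conflicts. Their velocities clear both lower limits, but I must still confirm that neither area exceeds the distal lumen.

The slide should say that these are loose estimates which cannot decide surgery alone, and that centres have had mixed results with the relation. I'll ask for densitometric areas to check the order, since assuming a circle from diameter can nearly halve the area.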